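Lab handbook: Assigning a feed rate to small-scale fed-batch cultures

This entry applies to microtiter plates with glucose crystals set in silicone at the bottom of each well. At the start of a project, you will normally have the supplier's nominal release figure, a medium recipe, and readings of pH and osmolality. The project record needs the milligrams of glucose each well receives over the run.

1. Fill your own plate type with cell-free culture medium, including its nitrogen source. This choice matters most. At about 20 mM and above, ammonium cuts a standard plate's measurable delivery to roughly half, so even matched ammonium-free buffer gives about double the right answer. One high-release silicone is almost indifferent to ammonium, pH and osmolality, so never borrow corrections between formulations.

2. Incubate under run conditions, assaying three separate wells at each time. Weigh for evaporation, which inflates concentrations.

3. Fit mass = v × time + m0. The slope v is the feed rate, and m0 preserves the initial burst. For standard plates in ammonium media, drop values above about 13 mg, where delivery saturates.

4. If conditions will vary, change each factor singly to obtain its rate v_i. Predict the combined rate by multiplying v by every ratio v_i/v.

5. Test predictions on unfitted combinations, allowing about 10% for well variation. Measure acidic, ammonium-free media directly, because pH and ammonium may interact. Complex media also need direct measurement.

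6. In cultures, look for near-zero residual glucose and a low oxygen transfer plateau after the batch phase. These confirm that the feed limits growth.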